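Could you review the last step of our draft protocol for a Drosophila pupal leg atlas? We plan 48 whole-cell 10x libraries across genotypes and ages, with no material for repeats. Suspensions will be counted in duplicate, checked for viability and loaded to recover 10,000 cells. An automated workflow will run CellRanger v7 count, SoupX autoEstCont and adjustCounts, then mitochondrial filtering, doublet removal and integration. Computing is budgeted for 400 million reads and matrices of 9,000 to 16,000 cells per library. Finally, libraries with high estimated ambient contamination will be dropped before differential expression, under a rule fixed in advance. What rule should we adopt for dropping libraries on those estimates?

My first thought is a fixed cutoff, perhaps 20%, but I need to know what that number would measure. Dissociating pupal legs releases RNA from broken cells, and it enters every droplet. Duplicate counts and viability checks make gross misloading unlikely, but they don't measure free RNA.

CellRanger then decides which barcodes are cells. With small, RNA-poor cells and plenty of background, it can admit empty droplets or debris and miss real cells. The budget allows 16,000 cells from a load meant to recover 10,000. That is only an allowance, but a matrix with 6,000 excess barcodes would apparently pass unchallenged. Doublets wouldn't explain such an excess, since they put two cells under one barcode.

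SoupX inherits those calls. It takes the background profile from low-count droplets, then estimates contamination from marker genes in clusters that shouldn't express them. Miscalled empties are essentially pure background. They could distort the clusters and inflate the estimate, or be passed over while autoEstCont settles on a low value from the remaining clusters. I therefore can't assume that a high estimate means an unusable library, or that a low one means a clean matrix. Mitochondrial filtering and doublet removal come too late to repair the estimate, and neither reliably removes empties.

Finally, I consider what dropping a library removes. Cuticle deposition and tissue fragility change with age, and possibly genotype, so contamination may follow the biology. Exclusion could erase a condition that cannot be repeated. Fixing the threshold beforehand prevents cherry-picking but leaves that bias intact.

I would not drop libraries on these estimates alone, because there is a real risk of discarding recoverable samples while keeping misleading ones. I would prespecify a check before SoupX, comparing each library's calls with the 10,000 target and its barcode-rank curve, and redoing the calls where excess low-count barcodes lack cell-type markers. Libraries still above 20%, a judgment-based threshold, would stay in, with differential expression run with and without them and any findings that depend on them reported as unresolved.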